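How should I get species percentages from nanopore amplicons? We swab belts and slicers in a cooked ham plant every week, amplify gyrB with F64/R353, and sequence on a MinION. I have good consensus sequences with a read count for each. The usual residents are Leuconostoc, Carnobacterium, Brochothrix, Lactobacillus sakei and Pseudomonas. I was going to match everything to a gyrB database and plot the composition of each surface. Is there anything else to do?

That plot would show too much L. sakei and Pseudomonas and too little of the rest. Whatever the sequencer, these primers also amplify the paralogue parE in Firmicutes. It provides about 70–95% of Carnobacterium reads, 60–90% of Leuconostoc reads and 80% of Brochothrix reads, against 30% for L. sakei and none for Pseudomonas. A gyrB database alone would cost the first three most of their counts, so count both genes.

1. Collect gyrB and parE from several genomes of each expected species. Trim them to the amplified region and label them by gene and species.
2. Search both sets together. Choose identity cutoffs from the distances within and between your reference species. Members of one species may share only 94–95% gyrB identity, so 98% can be too strict.
3. For each swab, calculate abundance = (the species' gyrB + parE reads) / (all gyrB + parE reads). This step matters most. Do not divide by two for species giving both products, as the sum does not appear to overstate them.
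4. Calculate parE / (gyrB + parE) per species and swab. It should be fairly steady, with a standard deviation of up to about 13 percentage points. Investigate larger swings for low counts or misassignment.
5. If you count lineages, treat the genes separately, because one strain can give a variant of each.
6. Run a mock community, and check some swabs by genus-level 16S or species-specific qPCR. For qPCR, multiply each proportion by total bacterial load, regress against the qPCR estimate on log scales, and inspect residuals by species.

The expected losses are calculated from read shares rather than tested directly, so remeasure those shares under your conditions. Even pooled figures are semiquantitative. Lactococcus can read high, Leuconostoc and especially Brochothrix can read low, and unfamiliar genera can be missed, so include 16S for any new surface.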